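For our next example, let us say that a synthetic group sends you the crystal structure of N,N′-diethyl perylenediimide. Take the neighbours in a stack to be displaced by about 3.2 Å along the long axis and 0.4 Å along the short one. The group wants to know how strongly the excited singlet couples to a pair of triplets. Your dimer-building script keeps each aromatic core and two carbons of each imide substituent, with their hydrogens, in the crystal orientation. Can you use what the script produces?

You can, and I want you to see why. Whenever a script decides which atoms to keep, ask what it throws away. Sometimes that matters a great deal. Take phenylethyl perylenediimide in this same arrangement, reduce its chains to methyl or hydrogen, and the computed singlet fission coupling falls by roughly two fifths. Meanwhile the excitation energies look perfectly healthy. For that compound and packing you need at least ethyl, which gets you to within about ten percent. How well ethyl imitates longer chains in other packings is less certain.

Now count the carbons in today's substituent. There are two, and the script keeps two. It also leaves them pointing the way they point in the crystal. So it throws nothing away, and ethyl isn't imitating anything here. If you tried to compare the model with the complete molecule, you would be submitting the same input file twice.

So take the dimer from the script, compute the coupling in the ordinary way, and send the group their number.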